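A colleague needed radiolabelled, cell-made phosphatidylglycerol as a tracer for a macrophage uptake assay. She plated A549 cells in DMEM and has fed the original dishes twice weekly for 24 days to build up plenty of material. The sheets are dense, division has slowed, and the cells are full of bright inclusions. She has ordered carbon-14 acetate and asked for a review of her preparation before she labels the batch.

She should start new dishes and aim to collect them on day 4. In A549 cells left unsplit, phosphatidylglycerol synthesis dwindles with time and is close to nothing at the age hers have reached. Extra biomass is of little use once it has stopped making the wanted lipid. Overall lipid secretion per unit protein is best near day 7, but her target favours the earlier date.

The appearance of her cultures offers no reassurance. Old monolayers stop growing and store sterol esters while respiration falls and many cells die, probably from crowding. Even a strong surfactant protein A blot would not establish that they are productive.

The replacement batch should go as follows.

1. Plate about 200,000 cells in each 90 mm dish in low-glucose DMEM with 10% serum. Include a parallel well that will receive no isotope.
2. On day 2, change to serum-free medium with 0.5 µCi/mL carbon-14 acetate, and take both cells and medium on day 4.
3. If she also wants secreted lipid, feed a second set every two to four days and label it from day 5 to day 7.
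4. Extract the cells and resolve their lipids by thin-layer chromatography. Judge yield by actual counts in the phosphatidylglycerol band, because percentages conceal a general loss of labelling.
5. Extract and count the medium. Secretion equals lipid counts per millilitre times medium volume, divided by cell protein. Check it against cell number too.
6. Test the spare well with annexin V and propidium iodide, as membranes from dying cells can pass for secreted material.

The late loss is better established than the best early day. These timings also describe output per unit biomass, whereas she cares about total recovery. Before scaling up, she should compare band counts per dish on days 4, 7 and 10. Adding dishes is safer than seeding more heavily, which would probably hasten the decline.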